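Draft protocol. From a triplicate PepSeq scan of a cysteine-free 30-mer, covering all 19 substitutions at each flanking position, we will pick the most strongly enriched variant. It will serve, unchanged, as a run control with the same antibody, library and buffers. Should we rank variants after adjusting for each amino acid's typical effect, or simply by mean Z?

Comments. These variants differ outside the binding site, where edits can alter recovery without altering contacts. In PepSeq, a lone cysteine tends to lower enrichment, and other flanking changes move it unpredictably. That misleads anyone who reads the scores as affinities or contacts.

You, however, want enrichment itself, under these very conditions. Any penalty that a variant suffers now will accompany it into service, so adjusting could promote a poorer control. The ordinary ranking answers your question.

1. Calculate Z against the buffer-only controls as usual.
2. Rank all variants by mean Z, without adjustment.
3. Take the highest scorer whose triplicates agree.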